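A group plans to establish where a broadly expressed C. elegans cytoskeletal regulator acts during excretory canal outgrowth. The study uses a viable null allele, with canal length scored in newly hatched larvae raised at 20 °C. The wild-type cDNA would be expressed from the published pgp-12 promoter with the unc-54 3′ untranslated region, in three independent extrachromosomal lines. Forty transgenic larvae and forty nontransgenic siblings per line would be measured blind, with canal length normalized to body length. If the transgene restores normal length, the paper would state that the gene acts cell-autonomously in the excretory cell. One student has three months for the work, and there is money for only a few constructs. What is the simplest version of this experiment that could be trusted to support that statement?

Rescue would show that the array supplies the gene product somewhere useful. Placing that activity in the excretory cell requires that the array not be rescuing from another tissue.

Several alternatives are already covered. Blind scoring limits bias, normalization handles body size, and siblings control for background. Maternal carryover would tend to shrink the difference between siblings. Late promoter onset could prevent rescue by hatching, but would not create a false positive.

Expression elsewhere is harder to dismiss. The pgp-12 promoter is an established excretory cell driver, but a multicopy array with this cDNA and the unc-54 untranslated region could express weakly in other embryonic cells. The canals grow along the hypodermis, where a little of a broadly acting cytoskeletal regulator might suffice. All three lines could share that leak, and a fluorescent tag could miss it. A promoterless control would test only some of its possible sources.

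Spontaneous array loss offers a test that does not rely on promoter specificity. The excretory cell descends from ABp, whereas the hypodermis draws on several AB and C branches, so some larvae will lose the array from the excretory cell while retaining it in surrounding tissue. Finding them costs screening time but little cloning.

The simplest trustworthy version is therefore the planned three-line rescue with one addition, a mosaic comparison within those lines. The arrays should carry a broadly expressed nuclear fluorescent marker, with canals visualized independently of the array. Roughly fifteen to twenty larvae lacking the array in the excretory cell but retaining it in hypodermis and muscle should be measured blind. Short canals in these animals, alongside rescue when the excretory cell carries the array, would support cell autonomy, while normal canals would undermine it.

If the transgene rescues, the mosaics will probably confirm autonomy, with a subjective likelihood of about 80%.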